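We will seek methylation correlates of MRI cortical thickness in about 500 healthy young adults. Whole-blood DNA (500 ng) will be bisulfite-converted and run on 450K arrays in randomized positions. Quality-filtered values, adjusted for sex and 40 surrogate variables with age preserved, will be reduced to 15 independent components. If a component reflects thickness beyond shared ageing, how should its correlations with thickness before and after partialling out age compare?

The correlation should keep its sign and remain distinguishable from zero after age is partialled out, although it will probably shrink. Cortex thins with age even in young adults, and we have deliberately preserved age effects in the methylation data, so an age-related component will owe part of its raw correlation to that shared trend. Partialling removes this part. A component linked to thickness only through age should fall to about zero, whereas one unrelated to age should change little. We will therefore report both values and judge the partial correlation, which, with 500 participants and correction for 15 tests, must exceed roughly 0.13 in magnitude.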